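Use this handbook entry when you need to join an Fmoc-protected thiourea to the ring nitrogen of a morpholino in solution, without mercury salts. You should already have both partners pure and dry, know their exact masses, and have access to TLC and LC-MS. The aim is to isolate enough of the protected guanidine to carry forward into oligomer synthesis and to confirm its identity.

A carbodiimide made from a thiourea and iodine can be captured even by a very hindered secondary amine. Thus 2,2,6,6-tetramethylpiperidine (TMP), the customary base, competes with a morpholino NH, and TMP adducts become the chief impurities. Reducing the charge leaves the cause in place, so change the base.

The reagents and addition order below are established. Adjust the amounts, timings and wash as needed.

1. Dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane. Water diverts the intermediate to a urea, and 3:1 acetonitrile/dichloromethane fails to dissolve the thymine thiourea.
2. Add 30 mg (0.12 mmol) of iodine as the activator.
3. **Add 127–253 µL (1–2 mmol) of N-ethylmorpholine (NEM), and do not skimp.** This tertiary amine cannot trap the intermediate as a stable guanidine. A large excess gives more product, and Fmoc survives it. DABCO also promotes coupling but throws a dark brown precipitate with iodine.
4. Add 0.10 mmol of thiourea last, so that the carbodiimide forms with its partner already present.
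5. Stir at room temperature. Sample at 15, 30 and 60 minutes, and continue if thiourea remains.
6. Check neutral masses, because side reactions also consume thiourea. The product equals both partners minus 33.99 Da. The urea lies 15.98 Da below the thiourea, and Fmoc loss subtracts 222.07 Da. In batches made with TMP, its adduct lies 107.16 Da above the thiourea.
7. Strip the solvent, extract into ethyl acetate and wash with aqueous thiosulfate to remove leftover iodine. Concentrate and purify.
8. Before scaling up, run small reactions at about 5, 10 and 20 equivalents of NEM to learn where extra base stops helping.

Experience is limited to thymine and adenine monomers and up to four guanidinium linkages, so pilot anything else. TMP remains suitable for coupling primary amines.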